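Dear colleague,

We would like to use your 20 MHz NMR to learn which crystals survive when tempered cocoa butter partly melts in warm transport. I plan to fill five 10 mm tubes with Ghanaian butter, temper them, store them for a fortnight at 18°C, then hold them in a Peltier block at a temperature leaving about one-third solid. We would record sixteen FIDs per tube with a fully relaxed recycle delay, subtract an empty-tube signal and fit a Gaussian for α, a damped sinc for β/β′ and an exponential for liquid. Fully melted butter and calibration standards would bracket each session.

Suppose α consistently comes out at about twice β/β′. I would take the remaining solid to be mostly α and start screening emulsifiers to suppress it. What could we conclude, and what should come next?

Consider what happens to the crystals before they reach the magnet. Tempering and a fortnight at 18°C should leave predominantly form V, a β polymorph. Reducing that to one-third solid takes roughly 30 to 33°C, whereas cocoa butter α melts in the low twenties or below. Warming should turn β into liquid, with the most stable crystals surviving, and offers no plausible route to a large α population. Fresh α could form if the melt were strongly chilled, but a brief transfer of a 10 mm tube is unlikely to cool it enough.

The protons in those surviving crystals then contribute to a decay that you divide among three chosen shapes. The fit responds to proton mobility and dipolar coupling, and does not identify a crystal lattice directly. Near melting, mobile chains and disordered crystal surfaces can weaken the oscillation that your damped sinc describes. Signal from β crystals could then be assigned to the Gaussian and labelled α. The two functions are also similar at early times, and receiver dead time hides part of the decay, so their amplitudes can trade against each other. A consistent two-to-one ratio could simply be a consistent misassignment.

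Your other safeguards deal with different problems. Full relaxation prevents saturation bias, empty-tube subtraction removes background, and sixteen scans should give adequate signal. Melted butter and ordinary calibration standards check the liquid response and instrument stability, but cannot validate polymorph assignments in warm, partly melted fat.

I would conclude only that about one-third remains solid and that its decay contains a large Gaussian-like component. I am very confident that this is not mostly α, and surviving form V, possibly with some VI, is much more likely. Before screening emulsifiers, take one further step: run wide-angle X-ray diffraction on identically prepared butter held at the same temperature, looking for the strong β spacing near 4.6 Å versus α near 4.15 Å. Otherwise, you risk screening against an absent phase.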